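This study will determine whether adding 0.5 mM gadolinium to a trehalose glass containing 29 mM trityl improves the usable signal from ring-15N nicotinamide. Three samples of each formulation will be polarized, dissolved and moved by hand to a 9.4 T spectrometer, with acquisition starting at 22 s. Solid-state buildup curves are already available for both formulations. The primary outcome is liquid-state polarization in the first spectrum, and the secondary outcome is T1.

Only runs arriving at pH 12–13 will enter the comparison. Neutral transfer would leave both formulations near zero through rapid low-field relaxation, and mild alkalinity is suboptimal because lifetime continues rising far above the pKa. Samples will therefore be dissolved in ordinary water with 40 mM Tris, 0.2 g/L EDTA and approximately 0.15 M NaOH, and measured unneutralized, without protective additive or transfer magnet. D2O is excluded because it cannot preserve neutral samples and may depress both outcomes in base. Given inconsistent results between laboratories, a preliminary pH series will verify survival on our equipment.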